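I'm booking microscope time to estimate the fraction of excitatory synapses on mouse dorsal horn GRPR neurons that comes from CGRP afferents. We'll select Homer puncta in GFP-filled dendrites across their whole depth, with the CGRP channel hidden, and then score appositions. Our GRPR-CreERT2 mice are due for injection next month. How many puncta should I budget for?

Observer bias would be most people's first concern, but hiding the afferent channel deals with it.

Your sample, though, is drawn from whatever one stain makes visible. If that pool is incomplete for a given cell type, a larger sample only describes the incomplete pool more precisely. Should the missing synapses favour or avoid CGRP boutons, your fraction would be too low or too high, with reassuring error bars.

Homer does leave the pool incomplete on GRPR neurons. Many of their synapses scarcely stain, though nearby ones stain well and Homer1 mRNA is normal. We don't know the reason.

So change next month's injection to include AAV9-hSyn-flex-PSD95-tagRFP with the fill, at about 5 × 10⁹ genome copies per 300 nl. Schedule tamoxifen for day four or five and perfusion near day 18. On dendrites carrying both labels, pick one tagRFP punctum per 3 µm grid square by a fixed rule. Budget for at least 100 per region, across several regions and sections per mouse.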